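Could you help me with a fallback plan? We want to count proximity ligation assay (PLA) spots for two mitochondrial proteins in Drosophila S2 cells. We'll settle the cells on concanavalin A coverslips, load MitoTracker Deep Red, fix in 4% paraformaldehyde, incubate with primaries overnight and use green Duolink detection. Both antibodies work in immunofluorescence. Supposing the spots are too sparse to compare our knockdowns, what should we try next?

Before changing antibodies, look at what else the counted cells receive. They carry a label that shows location and that the counting assay doesn't need. An extra label can alter the measurement it accompanies, and if every sample has it, nothing in the experiment reveals the change.

Here that label is the mitochondrial dye. If it costs you spots, you could abandon a good antibody pair, or decide that the proteins seldom meet. Loading MitoTracker Red CM-H2XRos before fixation, at 500 nM for 30 minutes, can reduce PLA counts, for reasons unknown. The evidence is thin and doesn't cover Deep Red, so in your case this is only a suspicion.

To settle it, seed coverslips with and without dye for each knockdown and its control, including some without primary antibodies. Process them together, take identical whole-cell z-stacks, and count maximum projections at one threshold. If the dye is responsible, the unstained cells should have more spots while their negative controls stay low. If both sets are equally sparse, move on to titrating the antibodies.

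Should the dye prove costly, take all your counts from unstained coverslips, and use parallel stained ones to show where the spots lie and to measure mitochondrial content.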